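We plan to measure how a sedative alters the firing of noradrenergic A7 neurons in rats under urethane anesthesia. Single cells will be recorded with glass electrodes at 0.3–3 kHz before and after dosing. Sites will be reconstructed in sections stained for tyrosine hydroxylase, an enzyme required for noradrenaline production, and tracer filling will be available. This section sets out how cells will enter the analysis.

Before anyone sees drug responses, we will test whether relative trough timing selects cells better than width. In unanesthetized rat A7, putative noradrenergic spikes have a disproportionately late trough, overlap ordinary spikes in duration, and usually lack a notch. This is not established under anesthesia, but if it persists, width selection would mix cell classes and a notch requirement would exclude most candidates.

Pre-dose spikes will be averaged per cell and displayed peak upward. From one onset definition, we will measure time to the post-peak baseline crossing (D2) and to the next trough (D3). Landmarks and filtering will be reviewed unless ordinary spikes give D3/D2 close to 1.5.

Slow, regular cells among stained neurons will be marked on histograms of D3 and D3/D2. We will adopt the ratio if it distinguishes them better, cutting at an observed gap, with the unanesthetized value of about 1.7 as a reference only. D3 will be retained if it performs as well. If neither separates them, we will fill and stain cells individually.

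A filled cell's staining will override its waveform. Since other neurons also produce long spikes, unfilled candidates will enter as putative noradrenergic only when located among stained neurons.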